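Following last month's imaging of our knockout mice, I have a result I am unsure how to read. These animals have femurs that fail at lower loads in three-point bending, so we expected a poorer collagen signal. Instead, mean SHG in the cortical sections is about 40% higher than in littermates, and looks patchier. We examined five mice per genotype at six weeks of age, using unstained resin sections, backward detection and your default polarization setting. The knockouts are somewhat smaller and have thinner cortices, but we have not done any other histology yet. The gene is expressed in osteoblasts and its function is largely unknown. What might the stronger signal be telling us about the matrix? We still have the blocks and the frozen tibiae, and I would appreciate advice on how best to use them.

My best bet is immature matrix, with altered collagen organization, delayed mineralization or both. SHG depends on fibril alignment, size and packing, so brighter need not mean more or better collagen. Patchiness fits mixed woven and lamellar tissue, although woven bone itself is often dimmer. Fibrils lying more in the section plane or along your polarization would be brighter, and thinner fibrils can send a greater share backward.

Excess osteoid could explain both brightness and weakness. In thin undecalcified sections of lamellar bone, deep osteoid can outshine mature bone despite having few fibrils, possibly because mineral attenuates SHG. Whether that holds for your patches needs checking.

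I would proceed in this order:

1. Reimage both genotypes together at matched cortical sites, using circular polarization and both detectors. If the backward difference disappears, suspect orientation. A changed forward to backward ratio suggests altered fibril structure. Compare by mouse.
2. Use backscattered electron imaging on those same sections, aligned by osteocyte lacunae, to see whether the bright patches are undermineralized. Then compare genotypes within mineralized bone only.
3. Examine sections by polarized light, toluidine blue and von Kossa for woven bone, cartilage remnants and excess osteoid, matching these to the bright patches.
4. Scan one tibia per mouse by microCT, then bend it hydrated and correct for geometry. Smaller, thinner bones may explain the lower failure load by themselves.
5. Keep the other tibia for hydroxyproline and crosslink analysis, or Raman spectroscopy if mineralization looks abnormal.

At six weeks, delayed development alone could produce this picture, so check a cohort at about 16 weeks before claiming an intrinsic matrix defect.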